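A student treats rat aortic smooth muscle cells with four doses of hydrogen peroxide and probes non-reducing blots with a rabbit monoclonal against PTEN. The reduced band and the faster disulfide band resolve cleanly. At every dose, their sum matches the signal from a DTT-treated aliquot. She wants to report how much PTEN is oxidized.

**When would comparing the two bands mislead her?**

S-nitrosocysteine can oxidize PTEN into a form that a monoclonal detects poorly, making the band ratio too low. One then measures reduced-band loss and checks that DTT, but not ascorbate, reverses it.

**Is that happening here?**

No. She used peroxide, and her two bands account for all the signal seen after DTT, so oxidized protein is not escaping detection.

**What should she calculate?**

She should use the usual ratio, 100 × oxidized/(oxidized + reduced), within each lane and plot it against dose.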